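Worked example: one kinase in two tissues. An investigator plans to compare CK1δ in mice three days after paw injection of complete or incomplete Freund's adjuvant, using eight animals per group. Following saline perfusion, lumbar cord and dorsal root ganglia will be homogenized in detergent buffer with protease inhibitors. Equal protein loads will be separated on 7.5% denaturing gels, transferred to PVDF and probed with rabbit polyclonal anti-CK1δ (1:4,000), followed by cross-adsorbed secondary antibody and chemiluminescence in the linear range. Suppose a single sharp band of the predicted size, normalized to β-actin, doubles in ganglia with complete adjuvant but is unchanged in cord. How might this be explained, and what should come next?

First consider whether the band could be antibody or detection background. Mouse IgG heavy chain runs near CK1δ, at about 50 kDa, but perfusion removes most blood immunoglobulin and the cross-adsorbed secondary should barely recognize the remainder. General stickiness or chemiluminescent background would affect both groups and tend to give haze or multiple bands. Neither plausibly produces one sharp, correctly sized band that doubles in just one tissue. With equal loading and linear detection, the change can be read as more CK1δ protein.

The ganglia contain the cell bodies of sensory neurons supplying the inflamed paw, where sustained activity and retrograde signals could increase synthesis or slow degradation. The cord may not respond, or a change confined to the dorsal horn may be diluted in the homogenate.

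The result therefore indicates that inflammation roughly doubles CK1δ in the ganglia at three days, with no detectable change in whole lumbar cord. Next, immunostain both tissues to identify the cells involved, measure ganglion mRNA, and test whether CK1δ inhibition reduces the paw's hypersensitivity.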